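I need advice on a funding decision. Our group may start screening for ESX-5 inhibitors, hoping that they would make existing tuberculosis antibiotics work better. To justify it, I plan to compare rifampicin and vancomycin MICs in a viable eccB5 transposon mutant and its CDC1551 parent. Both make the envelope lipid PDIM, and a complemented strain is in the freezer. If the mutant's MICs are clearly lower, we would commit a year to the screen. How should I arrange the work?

Take the complemented strain out of the freezer, because your decision depends on it. An inhibitor can be expected to mimic loss of ESX-5, but not an unrelated defect in your mutant. Viable core mutants can be hypersensitive to ampicillin plus clavulanic acid even when complemented, and they can make PDIM all the while. Evidence for this is limited, though it concerns CDC1551 transposon mutants like yours.

1. Establish that the complemented strain secretes PE_PGRS proteins again. Without that, you cannot interpret a failure to rescue.
2. Bring the immediate parent, mutant, complemented strain and a known leaky control to an OD600 of 1.0.
3. Prepare triplicate 7H10 plates without drugs and with ampicillin and clavulanic acid together, each at 30 µg/ml. Ampicillin alone could miss a leak because of the native beta-lactamase.
4. Apply 5 µl of each culture and of its 10-fold and 100-fold dilutions, then incubate. Require growth of the parent and inhibition of the leaky control on the drugs.
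5. Compare the three strains. Tolerance in all of them calls for confirming that eccB5 is inactive. Hypersensitivity in the mutant alone belongs to the mutation. Hypersensitivity shared by the complemented strain marks a defective background.
6. Measure your MICs in all three side by side, and count only shifts that complementation reverses.

A flagged background might have a leaky outer membrane, but altered peptidoglycan or beta-lactamase activity would also fit, so the plates do not predict your other MICs. If you intend to argue that drugs enter more easily, compare ethidium bromide uptake by flow cytometry. In M. marinum, 20 µM for 60 minutes at room temperature works. Raised uptake supports a leak, and unchanged uptake leaves the question unresolved.

Use the MICs to support the screen if complementation restores both them and tolerance of the drug pair. If the complemented strain stays hypersensitive, sequence or rebuild the mutant before committing the year.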